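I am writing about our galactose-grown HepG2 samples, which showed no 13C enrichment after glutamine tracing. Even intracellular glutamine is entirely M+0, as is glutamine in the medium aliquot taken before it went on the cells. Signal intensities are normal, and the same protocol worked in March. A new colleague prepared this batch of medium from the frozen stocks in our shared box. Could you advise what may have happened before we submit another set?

Most likely, the medium was made with unlabelled glutamine in place of the tracer. The aliquot was M+0 before it touched the cells, which excludes their metabolism, and simple dilution of the tracer would still leave an M+5 peak.

The possibilities, in order, are:

1. An ordinary glutamine tube was taken from the shared box. Ask your colleague to show you the tube used, and make a fresh stock from the labelled powder.
2. An aliquot was mislabelled or prepared from the wrong powder. If the supposed tracer runs as M+0, replace that whole batch of aliquots.
3. The tracer was omitted and the base medium already contained glutamine. Check the bottle, and use a formulation free of both glucose and glutamine.

The quickest test is to run the stock, diluted to about 10 µM, alongside the base medium and any March medium you retained. First, though, look for M+5 in the existing raw data (m/z 152.093 positive or 150.079 negative, assuming uniformly labelled 13C glutamine), in case the processing missed it.

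Before repeating, confirm that the new medium is above about 95% M+5, using dialysed serum and your March concentrations. Keep tracer aliquots in their own marked box. If everything else matched, the current samples can serve as unlabelled controls.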